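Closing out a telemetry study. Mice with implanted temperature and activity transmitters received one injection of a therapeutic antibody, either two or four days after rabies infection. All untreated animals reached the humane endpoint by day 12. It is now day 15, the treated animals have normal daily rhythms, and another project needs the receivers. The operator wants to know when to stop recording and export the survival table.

Keep recording, and follow survivors for months. One dose may only postpone disease, even with intact immunity, so normal traces today fit both delay and protection. Virus can rebound two to three weeks after dosing, and deaths can come more than two months after infection. Label today's table as interim, continue daily neurological checks, and test final survivors' brains by quantitative RT-PCR. Earlier dosing usually protects better, although thin evidence suggests exceptions. Results vary between laboratories, so check long-term survival separately for each of your dosing days.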